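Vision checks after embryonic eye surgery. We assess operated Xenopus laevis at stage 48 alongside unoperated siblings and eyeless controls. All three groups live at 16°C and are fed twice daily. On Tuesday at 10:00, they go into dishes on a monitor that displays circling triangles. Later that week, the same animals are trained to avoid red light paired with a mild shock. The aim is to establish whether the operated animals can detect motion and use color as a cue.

1. **End the last meal by 10:00 on Monday, and give no more food until Tuesday's test is over.** Satiated tadpoles often lie still, leaving no direction to record. Treat all three groups alike, or a difference in appetite may be read as an effect of surgery.

2. Begin the fast by transferring the animals to fresh medium, since they would otherwise go on filtering leftovers. Cross Monday afternoon and Tuesday morning off the feeding sheet.

3. Put three to five tadpoles in each food-free 15 cm dish. Run the triangles near the rim at about 18 degrees per second, which is close to their swimming pace.

4. At 15 minutes, mark each animal as clockwise, counterclockwise or other. The last category covers those that are still, crossing the center or colliding. Reverse the display, wait 15 minutes, and mark them again. Average the two following fractions to cancel directional bias.

5. Read the controls first. Most unoperated animals should follow, while eyeless ones will match the pattern somewhat under half the time through random circling. The total is the scorable fraction times the following fraction among scorable animals, so widespread resting can drag normal siblings down to the eyeless level. Omitting the resting animals leaves a smaller sample. If totals are poor, count them and check for stray food before suspecting the eyes or the monitor.

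6. Feed as soon as scoring ends, and allow a day or two of regular meals before training. This recovery interval is sensible but untested.

7. Feed again directly before avoidance training, and keep food in every arena throughout. Hungry animals fail to learn, so the two assays need opposite preparation.

These feeding rules come from working experience, and neither the size of the benefit nor the ideal fast is established. Before committing operated animals, confirm that spare siblings stay healthy and mostly keep swimming on this schedule. Check again if the rearing temperature rises.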